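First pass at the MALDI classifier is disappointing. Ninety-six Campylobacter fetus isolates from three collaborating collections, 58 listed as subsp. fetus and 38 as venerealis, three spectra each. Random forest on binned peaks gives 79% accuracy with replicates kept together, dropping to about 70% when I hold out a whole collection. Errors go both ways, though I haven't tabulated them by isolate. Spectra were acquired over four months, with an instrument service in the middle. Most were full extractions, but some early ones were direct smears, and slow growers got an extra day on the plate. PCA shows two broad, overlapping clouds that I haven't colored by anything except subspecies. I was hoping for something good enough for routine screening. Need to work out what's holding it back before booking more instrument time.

My first suspect is the reference labels. The collections may have assigned subspecies differently, and glycine testing often disagrees with PCR and genomics. Always guessing fetus scores 60%, so 70% is modest. Before booking anything, I'll check these in order.

1. Are the labels sound? I'll tabulate held-out predictions by isolate and ask how each was typed. Any fetus label resting on growth at 1% glycine is unconfirmed, because venerealis, including biovar intermedius, can tolerate up to 1.1%. I'll retype those by ISCfe1 PCR or, failing that, require growth above 1.1% in a glycine series, checking that provisional cutoff with genetically typed controls. Three confidently wrong replicates suggest a label problem or an unusual strain. Disagreeing replicates suggest poor spectra. I'll verify the persistent errors and some correct calls against genomes, never relabeling from the classifier alone.

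2. Is it learning the handling? I'll color the PCA by collection, service date, preparation and culture age, and cross-tabulate each against subspecies. Mass drift calls for realignment. I'll also rerun on extractions alone, and check whether the extra day mostly went to venerealis.

3. Is there enough signal? These subspecies are very close and may lack consistent protein differences. I'll try aligned, normalized peaks with penalized logistic regression, selecting features within training folds and reporting sensitivity and specificity for each held-out collection.

If that looks promising, I'll book one session for about ten genome-confirmed isolates per subspecies, grown and extracted identically and run in random order. If those still overlap, I'll keep MALDI for species identification and use molecular typing for subspecies.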